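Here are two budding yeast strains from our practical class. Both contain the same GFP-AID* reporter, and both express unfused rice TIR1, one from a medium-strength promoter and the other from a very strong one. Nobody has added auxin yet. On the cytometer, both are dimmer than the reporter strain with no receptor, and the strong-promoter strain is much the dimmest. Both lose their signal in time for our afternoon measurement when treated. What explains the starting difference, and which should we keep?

Keep the medium-promoter strain, and read the dimmer signal as ordinary leak from having more receptor. TIR1 has some activity without added auxin, so making a lot of it removes more reporter before you begin.

When would that simple reasoning about receptor activity let you down? It would if you were comparing plain TIR1 with a Skp1-TIR1 fusion. You would expect the tether to help ligase assembly and strengthen degradation, as it does in fission yeast, but in S. cerevisiae it can give slower depletion and less leak. Now look at our strains. They make the same unfused protein, so that complication cannot be involved.

We therefore carry on as normal. Subtract the background and, for each untreated strain, calculate one minus its fluorescence divided by that of the receptor-free reporter strain. That is the leak. Then add 1 mM of the auxin NAA to early log cultures, including the control, and plot each signal as a fraction of its starting value. Since both strains meet our deadline, the one with less leak wins.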